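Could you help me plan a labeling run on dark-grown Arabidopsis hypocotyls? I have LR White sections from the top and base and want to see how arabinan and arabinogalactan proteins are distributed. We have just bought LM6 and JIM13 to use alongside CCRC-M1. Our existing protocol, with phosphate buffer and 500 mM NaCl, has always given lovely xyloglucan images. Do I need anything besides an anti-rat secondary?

You also need a second bottle of buffer. Your present recipe can give weak or uneven binding with LM and JIM antibodies, which you could easily mistake for a poor new secondary or a difference along the hypocotyl.

Make 10 mM potassium phosphate, pH 7.2, with 100 mM NaCl (5.84 g/L). Give LM6 and JIM13 their own slides, and use this for all their buffer washes and for diluting the anti-rat secondary. I would block and dilute the primaries in it too. Carry on as before with CCRC-M1. Treat top and base alike for each antibody, and state the buffers in your methods.

Support for this is practical experience from a single lab, so build a check into your first run. Stain duplicate consecutive sections at 100 and 500 mM with everything else fixed, including exposure. Add known positive tissue and no-primary controls to each set. Better specific signal at 100 mM points to salt. Suspect the antibodies themselves if the positive tissue stays faint both ways.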